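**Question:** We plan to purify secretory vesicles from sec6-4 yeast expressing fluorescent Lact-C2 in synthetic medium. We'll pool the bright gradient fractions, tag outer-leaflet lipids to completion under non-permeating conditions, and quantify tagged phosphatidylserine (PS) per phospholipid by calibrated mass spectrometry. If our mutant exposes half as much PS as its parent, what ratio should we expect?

**Best answer:** Dividing one reading by another is risky when each is a sum of several contributions, because the extras get credited to the target. Polymer on nanotubes, for instance, is overestimated from weight lost on heating in oxygen, probably because the tubes burn too.

Lact-C2 fluorescence has such an extra. In synthetic medium, PS-free vesicles may give about two-thirds of the parent's signal, so fluorescence comparisons require subtracting a cho1Δ control grown in that medium.

However, that light has to enter your number to bias it. You use it only to find the fractions, and your measurement identifies tagged PS itself. Take the ordinary mutant-to-parent ratio, and expect about 0.5.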